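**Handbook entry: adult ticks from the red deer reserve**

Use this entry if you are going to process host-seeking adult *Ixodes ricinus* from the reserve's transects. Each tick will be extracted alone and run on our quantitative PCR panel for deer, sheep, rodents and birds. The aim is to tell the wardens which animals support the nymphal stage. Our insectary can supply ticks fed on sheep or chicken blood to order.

An adult's extract comes from an animal that has fed twice, as a larva and as a nymph. In membrane-fed laboratory *I. ricinus*, the first host is still detected in some adults. Other labs' results are mixed, so we check our own panel.

1. Order adults fed sheep blood as larvae and chicken blood as nymphs, because different bloods tie each signal to a stage.
2. Include recently molted adults, because the larval signal seems to dwindle with age.
3. Order chicken-only controls, because these reveal sheep signals unrelated to feeding.
4. Run both groups together. Sheep above control levels means that detections cannot be staged. Sheep equally often in controls means you must fix contamination or specificity and repeat.
5. Count the chicken positives, because an absence of sheep means little when few meals are detected. Many chicken positives with no sheep permit nymphal assignment for the hosts and ages tested.
6. Unless step 5 permits it, log every field detection as "larval or nymphal meal, stage unresolved." Include single-host ticks, since the missing meal could be either one.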